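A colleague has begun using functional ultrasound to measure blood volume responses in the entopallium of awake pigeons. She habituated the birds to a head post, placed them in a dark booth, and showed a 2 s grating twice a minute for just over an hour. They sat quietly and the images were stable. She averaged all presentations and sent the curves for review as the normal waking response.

Stable images do not establish that these birds were awake. Pigeons at ease in restraint tend to shut their eyes and nap between stimuli, whichever instrument is recording. Her curves may therefore understate the waking response by an unknown amount, and removing drowsy trials could leave little to average.

I recommend repeating the sessions with motivation built in. Once the ethics committee agrees, she should take water away the previous night and return it after recording. A cup at the beak tip, filled and emptied by separate pumps, should present about 0.2 ml for 1 s during every grating, regardless of behavior.

Neither movement nor reward activity justifies omitting the water. A rigid post allows drinking with very little skull displacement, although she should confirm image stability with her probe. She should also record a jaw sensor, check for sleep or satiety when it goes quiet, and keep her region within the entopallium.

The new curves will represent grating plus water. Any purely visual claim needs grating-only and water-only probes, with a camera on the eye.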